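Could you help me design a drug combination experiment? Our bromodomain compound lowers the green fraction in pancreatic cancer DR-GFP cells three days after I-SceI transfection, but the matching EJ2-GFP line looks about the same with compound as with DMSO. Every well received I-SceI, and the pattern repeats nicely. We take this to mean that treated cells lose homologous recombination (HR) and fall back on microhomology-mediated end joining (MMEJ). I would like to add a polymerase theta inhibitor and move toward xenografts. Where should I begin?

Begin by checking that MMEJ really survives, because your combination rests on it. A compound can make an integrated reporter fluoresce without I-SceI, and that gain can cancel a real loss of repair. The flat result would repeat nicely and survive transfection normalization. Evidence for this is limited to one BET inhibitor in one reporter line, so test your own compound.

First, give both lines compound or DMSO, each with and without I-SceI, at your original dose for three days. Look at the nuclease-free wells before the others. If the compound leaves them unchanged, your comparison stands. If they brighten appreciably relative to the induced signal, treat that line's result as confounded. Subtracting backgrounds is too rough to justify animal work, since the signals may not be additive.

In that event, move to non-replicating plasmids cut in vitro, with distinct colors for MMEJ, HR, non-homologous end joining (NHEJ), and transfection. Pick an MMEJ substrate with 6-base microhomologies set 10 bases back from the break. Pretreat for roughly two hours, transfect, and analyze by flow after 24 hours, verifying that the cell cycle has not shifted.

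Give each treatment a parallel transfection with intact reporters. For each color, F = (reporter-positive count × mean intensity)/(marker-positive count × mean intensity). Percent repair is 100 × F(cut)/F(intact), which corrects for altered expression. Compare compound with DMSO.

Check that polymerase theta inhibition removes most of the MMEJ signal, and that DNA-PKcs inhibition almost erases NHEJ while raising the other two severalfold. These checks validate the assay but say nothing about your compound's background.

Then revisit the combination. If MMEJ persists, your rationale is worth pursuing. If it falls too, the fallback argument is in doubt, and I would postpone the xenografts. Plasmids cannot prove chromosomal inhibition, however, because they lack native chromatin and replication and see one day of drug instead of three.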